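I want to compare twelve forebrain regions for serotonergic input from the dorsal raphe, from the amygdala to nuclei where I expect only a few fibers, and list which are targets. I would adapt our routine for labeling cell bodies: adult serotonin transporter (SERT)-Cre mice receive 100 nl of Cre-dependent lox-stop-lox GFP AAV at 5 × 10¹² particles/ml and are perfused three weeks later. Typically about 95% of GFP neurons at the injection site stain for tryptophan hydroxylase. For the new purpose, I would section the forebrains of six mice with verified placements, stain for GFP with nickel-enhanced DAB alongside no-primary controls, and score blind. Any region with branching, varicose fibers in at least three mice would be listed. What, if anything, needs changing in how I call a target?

Verified placements, blind scoring and replication across mice protect against misplaced injections and chance calls. Requiring branching and varicosities reasonably guards against fibers of passage. Transient developmental SERT expression in thalamic and cortical neurons would matter with a reporter cross, but a virus given to adults does not record that history.

The harder question is whether every stained fiber comes from a serotonergic neuron. The 95% figure supports the routine's original use, in which cell bodies are bright enough to count and a small minority barely affects the result. The new use lets a few axons establish a target. A small nonserotonergic population could supply all of them, and neighboring dopaminergic, glutamatergic and GABAergic neurons do project to the forebrain.

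The remaining 5% might simply be serotonergic cells that stained poorly, but there is a specific reason not to assume so. A lox-stop-lox vector holds GFP in the sense orientation, so imperfect termination can give weak expression without Cre, and this injection delivers about 5 × 10⁸ particles. Nickel-enhanced DAB could then reveal axons from cells too dim to have entered the original count, while obscuring the difference between weak and strong expression. The specificity at that sensitivity is unknown.

The planned safeguards would not catch this. Leaked GFP is real antigen, so the no-primary sections would stay clean. The axons could be branched and varicose, and the same neighboring cells would project to the same regions in every mouse, satisfying the three-mouse rule. Dense amygdala labeling is unlikely to be explained this way, but the sparse nuclei could be listed wrongly.

The calling rule therefore needs two additions. Inject Cre-negative littermates with the same lot and dose, process them alongside the others after the same interval, and score them blind, counting an experimental mouse as positive only where its labeling clearly exceeds theirs in that region. Because that control cannot reveal Cre-dependent labeling of nonserotonergic cells, also confirm in adjacent sections that GFP fibers in the sparse regions contain SERT or serotonin. List regions that meet these requirements in at least three mice, and report other labeled regions as unconfirmed.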